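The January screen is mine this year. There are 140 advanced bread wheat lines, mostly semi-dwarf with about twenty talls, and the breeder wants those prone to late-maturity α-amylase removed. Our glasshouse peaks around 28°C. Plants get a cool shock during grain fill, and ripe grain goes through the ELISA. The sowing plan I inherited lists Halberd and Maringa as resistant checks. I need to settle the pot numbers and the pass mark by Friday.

The pass mark depends on negatives that stay negative under my treatment, and these two may not. Both are tall wheats with 7B (LMA-1) resistance, which can give way after a summer shock. If they rise, so does my limit, and bad lines survive. A separate limit for talls would just concentrate the error there.

So I need Hartog and Janz, which normally stay low, plus a susceptible tall and a susceptible semi-dwarf. Every check gets replicate pots with and without the shock, starting about 28 days after anthesis. I'll accept the run only if shocked Hartog and Janz sit near their unshocked readings and well under the shocked susceptibles. My provisional limit will be their shocked mean log optical density plus three standard deviations. Halberd and Maringa will only show baseline and severity. Not every lab sees them rise, so their paired pots will tell me whether we do.

Warmth before a shock can also reshuffle rankings. I'll reserve space to retest narrowly failing talls, and to regrow summer-only failures unshocked at 22–23°C days and 15°C nights.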